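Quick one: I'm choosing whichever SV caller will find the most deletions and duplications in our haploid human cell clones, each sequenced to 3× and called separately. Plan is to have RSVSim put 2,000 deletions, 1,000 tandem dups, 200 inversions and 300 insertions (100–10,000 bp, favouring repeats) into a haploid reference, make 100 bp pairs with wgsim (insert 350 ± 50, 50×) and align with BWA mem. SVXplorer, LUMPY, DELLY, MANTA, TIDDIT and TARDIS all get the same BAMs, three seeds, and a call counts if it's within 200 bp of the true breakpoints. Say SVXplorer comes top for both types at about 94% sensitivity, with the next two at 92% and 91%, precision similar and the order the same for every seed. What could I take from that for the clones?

You couldn't pick the caller for your clones from that. It would show that SVXplorer is slightly ahead on this simulation at 50×, but at 3× sensitivity will be much lower and the order could easily change.

At 50×, a typical breakpoint in mappable sequence has dozens of supporting reads, so nearly every caller clears its evidence threshold, and the differences mostly reflect how they handle repeats and small events. At 3×, your library gives roughly two pairs with the junction between their reads and about two usefully split reads. Being haploid helps, since all the reads carry the variant, but many junctions will still have only one or two supporting fragments, and some will have none.

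The winner then depends on minimum support, and on whether a caller combines weak signals or needs enough reads for local assembly. Requiring four supporting fragments instead of two could cost tens of percentage points, which dwarfs a lead of two or three. Agreement across seeds only shows that the ranking is repeatable at 50×, and calling clones separately means they cannot lend each other evidence.

Downsample your BAMs to 3× by keeping 6% of pairs with samtools, and rerun all six callers with both default and relaxed support thresholds. Compare deletion and duplication sensitivity separately, by size and at matched precision, and choose from those results.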